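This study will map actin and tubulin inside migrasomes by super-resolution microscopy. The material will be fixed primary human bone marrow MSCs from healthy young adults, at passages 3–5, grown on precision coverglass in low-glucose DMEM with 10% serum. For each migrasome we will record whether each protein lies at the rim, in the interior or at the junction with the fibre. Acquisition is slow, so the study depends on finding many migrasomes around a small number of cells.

Sampling will be improved chiefly through the coating. Coverglass will receive poly-L-lysine at 5 µg/cm², and cells will be fixed at about 24 hours. The customary fibronectin would leave fewer migrasomes per cell to map at that time, as would laminins, collagen IV or bare glass. The reason for the difference is unsettled, but the choice does not depend on it. We will not extend culture to accumulate targets, because on fibronectin the number per cell declines from 24 to 72 hours.

Before super-resolution work begins, the same cells will be plated on both poly-L-lysine and fibronectin, each at 5 µg/cm². Migrasomes will be identified as wheat germ agglutinin-stained swellings along retraction fibres, at branch points or at tips. TSPAN4 staining will confirm them, with fibronectin as the positive control. We will count at least 50 cells per coating and repeat in an independent culture.

Maps will be reported for the coating used, since greater abundance does not show that the migrasomes are otherwise alike. Mapping will proceed on poly-L-lysine if it gives the higher count, and on fibronectin if it does not.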